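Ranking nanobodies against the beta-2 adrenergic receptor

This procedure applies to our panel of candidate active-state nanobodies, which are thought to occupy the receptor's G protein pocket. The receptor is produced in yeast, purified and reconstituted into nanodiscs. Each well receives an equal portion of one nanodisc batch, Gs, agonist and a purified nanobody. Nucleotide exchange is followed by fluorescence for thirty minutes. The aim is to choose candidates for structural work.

Pocket binders can raise output when they are coexpressed with a poorly trafficked receptor for hours, apparently by helping more of it reach the cell surface. Here, purified nanobody meets a fixed amount of reconstituted receptor. Nothing is being synthesized or delivered, so score inhibition as usual.

1. Include an irrelevant nanobody and a known blocker, because these define the assay window. Add wells without receptor to measure background exchange.
2. Titrate each candidate at saturating agonist, keeping Gs constant. The concentration of Gs affects how much competitor is needed.
3. Take initial rates, since endpoints can hide differences once nucleotide loading is complete.
4. Calculate percent inhibition as 100 × [1 − (candidate rate − background)/(control rate − background)]. Rank reproducible inhibitors by half-maximal inhibitory concentration, because competition for the pocket should slow exchange.
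5. Repeat with an unrelated Gs-coupled receptor to exclude candidates that act on Gs or disturb the assay.
6. Confirm that the leaders increase agonist affinity, because an inactive-state binder could also suppress exchange.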